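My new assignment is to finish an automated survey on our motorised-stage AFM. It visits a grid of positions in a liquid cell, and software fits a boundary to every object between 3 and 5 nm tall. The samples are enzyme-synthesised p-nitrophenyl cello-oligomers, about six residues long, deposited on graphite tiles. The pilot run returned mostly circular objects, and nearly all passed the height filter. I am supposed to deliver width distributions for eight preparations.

Circles like these arise when this material sits on graphite, where it presents soft, rounded features that the probe tracks badly. They are only about half a nanometre lower than the rigid sheets seen on mica, so our filter would accept either. Collecting thousands more would not make the boundaries trustworthy, and I shouldn't fault the preparations for them.

I am changing every tile to freshly cleaved, untreated mica. Each square centimetre gets 60 µL of suspension at 4 mg/mL in water, followed by 16 hours of air-drying, a water rinse, and rehydration in 50 mM sodium acetate at pH 5.0. Injecting dilute material straight into the cell would be handier, but that route has not been tested.

Since support effects are only thinly documented, I will inspect the first fields myself at low tapping force, comparing trace with retrace and rescanning. The software must reject overlapping sheets. If crowding forces a lower loading, I will lower it for all eight. The distributions will be labelled as dried and rehydrated sheets on mica.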